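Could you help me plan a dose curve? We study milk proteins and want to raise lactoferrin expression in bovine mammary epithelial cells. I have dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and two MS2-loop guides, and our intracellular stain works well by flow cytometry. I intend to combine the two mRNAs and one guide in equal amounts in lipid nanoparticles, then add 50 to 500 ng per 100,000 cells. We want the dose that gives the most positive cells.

Settle the proportions before running that curve. Your mixture is very rich in MS2-p65-HSF1 (MPH), which can raise expression without any targeting. Every point would share that excess, and choosing the most positive well could select for background.

1. Order a scrambled guide with the same MS2 loops, and encapsulate each RNA by itself.
2. Build the plate around 0.8 parts dCas9-VP64, 0.00625 parts MPH and 1 part guide by mass. Per 100,000 cells, fix dCas9-VP64 at 80 ng and guide at 100 ng, then add 0, 0.1, 0.6, 3, 20 or 100 ng MPH.
3. Test both candidates and the scramble at all six amounts, alongside untreated cells.
4. Score each candidate as its percent positive less the matching scrambled value. Take the lowest MPH amount that approaches the best score while the scramble remains near untreated.
5. Now co-encapsulate and run your dose curve, retaining the scramble. If its signal climbs, cut MPH first.

I cannot promise that a ratio drawn from sparse human cell work suits cattle. Lactoferrin may show little background, and this plate will tell you.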